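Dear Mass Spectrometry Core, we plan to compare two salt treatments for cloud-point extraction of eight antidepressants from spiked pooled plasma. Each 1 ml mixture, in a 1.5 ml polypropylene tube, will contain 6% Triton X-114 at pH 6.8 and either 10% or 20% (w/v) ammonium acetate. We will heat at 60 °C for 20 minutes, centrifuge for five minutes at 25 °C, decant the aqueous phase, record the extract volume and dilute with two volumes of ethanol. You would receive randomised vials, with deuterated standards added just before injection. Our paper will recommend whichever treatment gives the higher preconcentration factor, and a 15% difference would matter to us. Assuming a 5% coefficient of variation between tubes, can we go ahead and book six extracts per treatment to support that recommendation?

On your assumed variation, six tubes per treatment give a standard error of about 2.9% for the difference, so a 15% effect is roughly five standard errors. Replication is adequate.

The two salt levels could leave different amounts of Triton in the vials and suppress ionisation differently, but matched, co-eluting deuterated standards should largely correct that. Adding them last is right, since adding them before extraction would cancel the enrichment you want to measure. Different extract volumes are a legitimate part of the preconcentration factor, and randomisation handles drift. Centrifuging at 25 °C is close to the usual cloud point of Triton X-114, although this much salt should lower it and help preserve separation.

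What gives me pause is the decanting, which assumes that the surfactant phase sinks and stays put in both treatments. Doubling the salt also makes the aqueous phase denser. Typical values are about 1.02 g/ml for 10% ammonium acetate and 1.04 for 20%, before any contribution from plasma, while neat Triton X-114 is only about 1.05. The hydrated surfactant phase contains some salt and protein, so I can't predict its density, but at 20% it could settle poorly or float. You might then pour away extract or retain aqueous liquid in just one treatment. That could give tight replicates and a misleading ranking, and standards added afterwards would not reveal it.

I'm confident that six is enough, but unsure that your collection step works at both salt levels. Before booking, take one plasma tube per treatment through the exact procedure with a trace of hydrophobic dye, and watch where the coloured phase sits and whether it survives decanting. If both stay cleanly at the bottom, book as planned. Otherwise, switch both treatments to withdrawing the aqueous phase with a fine needle, then book the six each.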